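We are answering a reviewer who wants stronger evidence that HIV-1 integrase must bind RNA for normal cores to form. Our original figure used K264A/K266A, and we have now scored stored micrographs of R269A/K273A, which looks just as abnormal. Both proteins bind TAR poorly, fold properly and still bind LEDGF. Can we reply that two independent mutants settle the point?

No, because both mutants also impair INI1/SMARCB1 binding about as much as RNA binding, which folding and LEDGF controls cannot detect. Assay their C-terminal domains against TAR and INI1 183–304 in parallel, below saturation at about 100 mM NaCl. Express background-subtracted signals relative to wild type, with W235F as a control that retains both. Confirm with full-length protein, especially for K264A/K266A, where evidence covers only the isolated domain. Claim RNA selectivity only if INI1 binding stays near normal. Expect instead to tell the reviewer that this shared surface matters, while the responsible partner remains unresolved.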